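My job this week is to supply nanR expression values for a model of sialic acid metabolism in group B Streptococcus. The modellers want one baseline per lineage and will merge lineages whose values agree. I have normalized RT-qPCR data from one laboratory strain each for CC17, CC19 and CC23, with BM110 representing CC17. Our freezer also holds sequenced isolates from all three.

Before merging anything, I need to know whether BM110 speaks for CC17, and for nanR it does not. It lacks SagCOH1II, the restriction-modification system that makes roughly 91% of CC17 isolates hard to transform and lifts their nanR transcription through methylation. BM110 sits at deletion-mutant level, as noncarriers from other lineages probably will. I could therefore merge lineages that really differ.

I will search our assemblies for intact system genes and the motif upstream of nanR, then confirm that carrier DNA resists an enzyme blocked by that methylation. Dilution series from a carrier and BM110 will set my template amounts. With both controls in each run, I will measure several independent isolates per lineage and group them by carriage.

The modellers should get separate carrier and noncarrier values. If they need one CC17 average, I will use 0.91 × carrier mean + 0.09 × noncarrier mean, on a linear scale. Little is known about natural CC17 noncarriers, so I will check ours against BM110 before pooling them.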